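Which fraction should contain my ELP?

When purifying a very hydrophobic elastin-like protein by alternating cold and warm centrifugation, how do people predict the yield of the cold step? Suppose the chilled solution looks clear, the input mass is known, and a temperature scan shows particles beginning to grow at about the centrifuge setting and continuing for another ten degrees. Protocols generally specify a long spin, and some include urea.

Best answer: Look for most of it in the supernatant, with the exact share depending on how long you centrifuge. Reaching the onset of aggregation does not make the whole sample insoluble. A clear tube does not guarantee complete recovery either, since early aggregates can be invisible. Longer runs probably bring down more of them, and rotor warming may add to that.

Use supernatant mass = input × (1 − loss). At around 17,000 g and above 10 mg/ml, a reasonable first guess is that a few minutes costs a fifth and half an hour costs a third. Support for those fractions is limited to one ELP.

To get your own, spin identical samples for times between 2 and 30 minutes and take their temperatures. Determine the pelleted share of total ELP from gel bands, accounting for volumes and dilutions. Adopt 2 minutes unless contaminants need longer.

Make that change before reaching for urea, as 4 M can move the transition beyond practical warming. Just don't expect a quick spin to save a fully aggregated sample.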